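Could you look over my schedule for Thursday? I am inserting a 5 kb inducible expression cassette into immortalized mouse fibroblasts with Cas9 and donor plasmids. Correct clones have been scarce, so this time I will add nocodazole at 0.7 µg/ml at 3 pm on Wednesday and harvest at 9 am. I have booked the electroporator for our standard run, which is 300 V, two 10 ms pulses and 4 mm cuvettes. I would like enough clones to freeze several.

Please change both the clock and the voltage. Fibroblasts held in nocodazole overnight tolerate electroporation poorly, so your standard run could kill most of them, and an 18-hour exposure makes matters worse.

Add the drug at 6 pm, giving 15 hours. Suspend two million cells in 250 µl Opti-MEM with 20 µg clean, concentrated plasmid. Begin at 250 V, with your two pulses 10 seconds apart. On spare arrested cells, try 225, 255 and 300 V beside an unpulsed aliquot, and keep whichever setting leaves the most live transfected cells a day later.

I would also set aside an untreated flask, because pretreatment buys only a small improvement. Include 7 µl of 2.5 mg/ml nocodazole in its 250 µl cuvette mix and use 300 V. Plate in drug-free medium and replace that after 15–18 hours. Apparent knock-in may rise around fourfold, although support comes from a single reporter line and experience elsewhere is mixed. Test it against DMSO alone, and confirm integration by junction PCR and sequencing after about ten days.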